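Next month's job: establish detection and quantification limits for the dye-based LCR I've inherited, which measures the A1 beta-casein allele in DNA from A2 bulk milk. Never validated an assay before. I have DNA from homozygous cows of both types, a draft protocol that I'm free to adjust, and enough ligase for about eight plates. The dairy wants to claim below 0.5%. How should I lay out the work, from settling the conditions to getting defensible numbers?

I'd spend two plates on conditions, one on calibration and three on validation, keeping two spare. First agree that 0.5% means A1 allele fraction in milk DNA, since varying somatic cell counts mean it won't equal milk volume or protein fraction.

Match your two DNAs by amplifiable copies, then prepare single-use aliquots at 0, 0.05, 0.1, 0.25, 0.5, 1 and 5%. Aim for 100 ng in the first amplification, about 30 A1 copies at 0.1%.

On plates one and two, vary ligation temperature and probe concentration to maximise the gap between pure A2 and 0.25%. Keep ligation brief and use the shortest fluorescence read hold your cycler handles reliably. False ligation probably continues during that hold, even above the probe Tms, so ten extra seconds could push your quantification limit past 0.5%. Check the full curve on plate three, then freeze the protocol, including cycler and hold times, and write down your acceptance criteria. Remeasure both limits after any timing change, since good efficiency and linearity can hide increased background.

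Run the validation plates on separate days, each with standards, water and eight replicates each of 0, 0.1, 0.25 and 0.5%, repeating any pre-PCR independently. Set the blank cutoff at the 95th percentile of apparent A1 in pure A2. Your detection limit is the lowest level exceeding that 95% of the time. Your quantification limit is the lowest with a CV within 25% and recovery of 80 to 120%, calculated from percentages rather than Cq.

Aim to quantify 0.25%, and pass milk only when the result plus its uncertainty is below 0.5%. Use one spare plate on spiked A2 milk extracts, because limits from clean DNA can be optimistic.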